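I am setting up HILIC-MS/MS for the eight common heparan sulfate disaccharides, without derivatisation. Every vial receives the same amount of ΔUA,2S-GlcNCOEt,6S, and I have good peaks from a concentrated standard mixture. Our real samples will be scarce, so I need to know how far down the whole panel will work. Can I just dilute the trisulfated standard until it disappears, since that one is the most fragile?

Start by injecting your internal standard alone and looking for ΔUA,2S-GlcNAc,6S. The two differ by one CH₂, and the spike can contribute background to that analyte, possibly as an impurity. Because the spike stays constant during dilution, this disaccharide may need roughly ten times more material than the others, even the trisulfated one. Evidence for that factor is limited, so measure it with your own lot.

Run solvent blanks and replicate spike-only blanks before anything concentrated, recording all eight analytes. If a peak appears, vary the spike. Background that scales with it comes from the internal standard. Choose the smallest spike that gives precise areas and use it in every vial.

Next, dilute the full mixture, including several levels between 0.025 and 0.25 pmol. Plot R, the summed analyte fragment area divided by internal standard area, against amount. With s as the standard deviation of R in spiked blanks, estimate detection at 3.3s/slope and quantification at 10s/slope. Confirm both with replicate low standards. Turn to sulfate loss if those blanks are clean.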